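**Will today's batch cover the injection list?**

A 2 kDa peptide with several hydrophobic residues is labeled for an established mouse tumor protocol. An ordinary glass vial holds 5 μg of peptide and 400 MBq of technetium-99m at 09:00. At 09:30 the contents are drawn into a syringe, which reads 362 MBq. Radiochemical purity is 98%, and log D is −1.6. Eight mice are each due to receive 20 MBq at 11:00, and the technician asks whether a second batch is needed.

Judging from the recipe alone, one might predict only about 60 MBq and wrongly order another batch. A few micrograms of peptide with hydrophobic residues can indeed leave more than 80% of the activity on untreated glass, even when log D is negative and purity is excellent. That provisional allowance applies while recovery is unknown, and a confirmed loss calls for silanized glass and modest carrier peptide.

Here, the 362 MBq was measured in the syringe, after the liquid had left the vial. The glass has not kept the product, so plan the doses normally.

1. Bring the starting activity to the time of withdrawal. With a six-hour half-life, 400 × 2^(−0.5/6) is about 378 MBq.

2. Divide the syringe reading by that value. Recovery is 362/378, or about 96%, which is consistent with a little liquid remaining behind.

3. Calculate decay from labeling to injection. Two hours gives a factor of 2^(−2/6), or 0.794.

4. Multiply starting activity by recovery, purity and the decay factor. The usable amount is 400 × 0.96 × 0.98 × 0.794, or about 300 MBq.

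5. Compare this with demand. Eight doses require 160 MBq, leaving ample room for needle dead space and short delays.

6. Record molar activity and injected mass. The batch contains 1000 × 5/2000 = 2.5 nmol, giving 160 GBq/μmol at labeling and about 127 GBq/μmol at injection. Each mouse receives roughly 0.16 nmol, or 0.3 μg.

7. Dispense according to the established protocol. Assay each dose syringe before and after injection, and record the times so that the delivered activity can be corrected for decay.

One batch is sufficient. Keep the present vial and peptide mass, and proceed at 11:00.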